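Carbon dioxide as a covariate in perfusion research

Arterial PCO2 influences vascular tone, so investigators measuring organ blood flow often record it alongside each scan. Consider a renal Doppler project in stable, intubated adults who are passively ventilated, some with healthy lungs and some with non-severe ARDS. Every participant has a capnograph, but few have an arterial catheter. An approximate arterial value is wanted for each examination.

Copying the monitor's end-tidal number builds in an error that grows with lung injury and hypercapnia. Although often blamed on a fixed volume of dead space, the average deficit disappears after a sustained pause and an unhurried exhalation. The likely explanation is that alveolar gas approaches venous PCO2 while poorly emptying regions get time to contribute.

Finish the scan first, and confirm that a pause is safe. At the same inspired oxygen, select 10 breaths per minute with a 1:2 inspiratory-to-expiratory ratio. Apply a 10-second end-inspiratory hold, and take the PCO2 at the close of the first 4-second exhalation. Reject traces that lack a plateau or show effort, then resume the original ventilation.

The result needs no upward adjustment, even in non-severe ARDS. It typically lies 1–2 mm Hg above arterial PCO2, with most errors within about 6.5 of that offset. For healthy lungs with a typical gradient, adding 5–6 to the ordinary reading does about as well.

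The technique has had little validation, so verify it against pre-hold blood where available. Tight CO2 control still requires blood gases.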